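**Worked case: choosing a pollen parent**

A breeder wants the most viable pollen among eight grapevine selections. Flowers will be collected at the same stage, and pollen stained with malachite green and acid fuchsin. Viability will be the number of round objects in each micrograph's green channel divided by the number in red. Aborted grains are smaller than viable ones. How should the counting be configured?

Flower age is the obvious concern, but matched collection deals with it.

Less obviously, the software counts shapes without establishing what they are, and such tallies swell with anything of similar form. In virus-treated bacterial cultures, counting every dark object credits biofilm to mutants that merely clump.

Here the surplus comes from small fuchsin-positive blobs, probably cytoplasm, on the viable grains of some genotypes. A cutoff low enough for aborted grains admits them in green, while red never sees them. A mediocre parent could therefore win.

The solution is two minimum areas, derived from hand-classified objects in all eight selections. The red one lies below the smallest aborted grains, and the green one just below the smallest genuine viable grains. Ranges of 60–800 and 100–800 pixels² respectively have worked, but must be rederived for the breeder's optics. No aborted grains are lost, because red counts them.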